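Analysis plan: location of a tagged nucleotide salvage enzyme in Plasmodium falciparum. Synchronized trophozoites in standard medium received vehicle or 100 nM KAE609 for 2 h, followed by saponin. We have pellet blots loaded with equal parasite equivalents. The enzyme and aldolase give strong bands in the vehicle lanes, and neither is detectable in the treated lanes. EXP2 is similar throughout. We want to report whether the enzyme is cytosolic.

We will calculate retention from the existing blots and interpret complete loss as support for a cytosolic location. Retention is the enzyme/EXP2 ratio in the treated pellet divided by the same ratio in the vehicle pellet, using unsaturated, background-subtracted signals.

The dose would need another look if an enzyme band had survived. KAE609 lets saponin open the parasite plasma membrane, but some cytosolic proteins escape only partly at 100 nM, even when aldolase has gone. Their remainder resembles an organellar pool and calls for treatment at 1 µM. Our enzyme has already left the pellet, so there is no remainder to misassign, and we will not add a higher dose.

The vehicle lanes establish that release depends on the drug, while EXP2 confirms that parasite material was recovered. As usual, we will reprobe for soluble organellar markers, since EXP2 does not show whether organelles stayed sealed. Provided those markers remain, we will describe the enzyme as cytosolic in trophozoites, with any retained pool below the blot's detection limit.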